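A marker is only known to be exclusive among the things somebody tried it on. That's my thread through today's reading. PCR primers meant for the fungus Verticillium dahliae also give a band from certain relatives, which then get the wrong name. Nobody knows why they cross-react, but barcode sequencing helps to unmask them.

Then there's a sorting rule that purifies glial progenitors from spinal cord. In embryonic rat dorsal forebrain it yields mainly neurons, which have the same surface profile. Purity looks splendid until someone stains for neurons. Neither test can reveal its own mistakes.

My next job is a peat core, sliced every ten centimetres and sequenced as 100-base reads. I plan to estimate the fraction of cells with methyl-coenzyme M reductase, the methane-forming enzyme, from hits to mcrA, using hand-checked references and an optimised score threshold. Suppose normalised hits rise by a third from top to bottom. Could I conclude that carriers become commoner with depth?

Again a single test would define membership in a mixture far more varied than its reference set, where outsiders may qualify unnoticed. The mcrA hit is my band, and any similar stretches of other proteins are my neurons. If their owners increase downwards, I'd overcount carriers and might report a rise where there's really a fall. Neurons can be lost in culture, but I'd have to separate my intruders computationally.

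I don't know that mcrA misbehaves. Still, marine phnJ, the standard C-P lyase marker, can exceed an obligate partner roughly tenfold and run against its depth trend under equally careful searching, probably because of spurious hits.

So I could claim only that mcrA-like reads increase. I'll add mcrB and mcrG, adjust for length and copy number, and look for ratios near one, shared lineages and the same slope. Two out of three won't do, since two genes can share suspect lineages. If disagreement persists, I'll list all three estimates and claim no pathway trend.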